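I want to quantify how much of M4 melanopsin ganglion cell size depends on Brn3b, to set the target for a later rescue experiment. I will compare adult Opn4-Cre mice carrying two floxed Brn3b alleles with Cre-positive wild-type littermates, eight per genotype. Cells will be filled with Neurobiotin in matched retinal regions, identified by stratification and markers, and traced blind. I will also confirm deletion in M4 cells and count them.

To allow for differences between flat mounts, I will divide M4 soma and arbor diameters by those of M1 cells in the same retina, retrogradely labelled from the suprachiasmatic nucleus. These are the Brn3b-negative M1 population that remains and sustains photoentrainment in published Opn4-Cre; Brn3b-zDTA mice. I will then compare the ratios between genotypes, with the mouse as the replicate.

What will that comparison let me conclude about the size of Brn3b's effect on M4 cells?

The ratio between genotypes will equal the fold change in M4 size divided by the fold change in M1 size. It gives me the M4 effect only if the reference cells are untouched by the deletion, and my grounds for assuming that come from the toxin cross.

Those grounds are partly good. Very little diphtheria toxin is needed to kill a cell, so the survivors probably expressed little or no Brn3b once Cre had acted. Any expression before that would also escape my deletion, which uses the same driver. But my mice have no toxin to select those cells. I will be sampling whichever M1 cells take up tracer from the suprachiasmatic nucleus.

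Preserved photoentrainment does not make those two populations the same. A fairly small number of cells can be enough to entrain the clock, so the behaviour could look normal after a real share of the input had died. My labelled set could therefore include cells with low or transient Brn3b expression, as well as any reached by tracer spreading into the chiasm. Nor does low expression guarantee a small effect of deletion. If growth responds steeply to the first small amount of Brn3b, those cells could change appreciably.

If both types shrink, I will underestimate the effect. For example, a 20% reduction in M4 diameter with a 10% reduction in M1 would appear as only 11%. My rescue target would be too low, and a partial rescue could look complete. I am unsure whether these M1 cells actually change, but certain that the ratio alone cannot tell me.

Matched regions, blind tracing and confirmed deletion already address location, observer bias and escape from recombination, while the counts should reveal substantial loss of identifiable M4 cells. Variation between mounts should mostly add noise across eight mice per genotype, so dividing it out risks bias for a modest gain.

The comparison will only tell me how M4 size changes relative to these M1 cells. I will set the rescue target from absolute M4 soma and arbor diameters, averaged per mouse, processing littermates together and reporting M1 diameters as a separate outcome.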